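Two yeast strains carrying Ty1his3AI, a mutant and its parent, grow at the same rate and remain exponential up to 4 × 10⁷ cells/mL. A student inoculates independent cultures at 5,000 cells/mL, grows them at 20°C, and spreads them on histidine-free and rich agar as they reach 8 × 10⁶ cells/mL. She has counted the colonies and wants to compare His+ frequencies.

**1. When can growth history distort this comparison?**

It does so when cultures enter stationary phase, complete unequal doublings, or are regrown before plating, because the His+ fraction can fall along the way.

**2. Does any of that apply here?**

No. Both strains went directly onto agar at one fifth of the density where growth slows, after the same ten to eleven doublings.

**3. What should she do?**

She should proceed as usual, dividing each culture's His+ count by its viable count, correcting for dilution, and comparing strains across replicates. No further adjustment is needed.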